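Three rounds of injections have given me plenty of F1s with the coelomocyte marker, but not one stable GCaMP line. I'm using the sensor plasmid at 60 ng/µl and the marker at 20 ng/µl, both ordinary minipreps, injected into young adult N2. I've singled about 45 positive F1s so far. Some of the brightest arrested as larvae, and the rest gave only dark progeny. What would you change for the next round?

I'd drop the sensor to about 10 ng/µl and add carrier DNA. The arrest of your brightest larvae suggests dose-dependent toxicity, so the arrays you most want may be killing their carriers. Only around one in ten positive F1s typically transmits, so some bad luck is possible, but none from 45 justifies a change.

For the next round:

- Make mixes with the sensor at 2 and 10 ng/µl, keep the marker at 20, and bring each to 100 to 150 ng/µl with pBluescript or DNA ladder, which helps heritable arrays form.
- Repurify both plasmids with a low-endotoxin kit or an extra cleanup, since miniprep contaminants can also be toxic.
- Inject marker and carrier alone into a few worms. If only that mix gives lines, the sensor is the problem. If it fails too, suspect the marker prep or the injections.
- Single 40 to 50 F1s per sensor mix, including the dim, healthy ones. Screen plenty of F2s as L4s or adults, when coelomocytes are easy to see, because transmission can be low.

If the sensor still won't transmit, check whether its promoter drives broad or embryonic expression, and switch to a narrower one or a single-copy insertion by MosSCI or CRISPR. Once you have lines, keep the dimmest that images well, as excess GCaMP buffers calcium.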